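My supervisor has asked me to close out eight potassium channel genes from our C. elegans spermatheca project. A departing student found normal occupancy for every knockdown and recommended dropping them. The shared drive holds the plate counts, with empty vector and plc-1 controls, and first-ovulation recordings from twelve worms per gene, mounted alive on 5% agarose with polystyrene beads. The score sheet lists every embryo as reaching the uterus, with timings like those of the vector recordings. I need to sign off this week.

A rushed sign-off could throw away a real regulator if its only support were counts from worms that crawled until they died. Such animals can have ordinary occupancy even though most transits fail under immobilization, perhaps because movement helps empty the spermatheca. That explanation is unproven, but it does not affect this decision. These recordings were made on bead pads, so the embryos got through without help from crawling. I can take the negatives at face value and do a routine review.

1. I will confirm that plc-1 gave nearly full occupancy and that each knockdown was compared with empty vector from its own batch. I will also look for any mention of embryo fragments.
2. I will match the recordings to the score sheet so that every animal is accounted for. Any embryo that stayed inside or went back into the gonad arm would count as a failure.
3. I will tabulate successes and failures beside the vector recordings. With no failures in either group, Fisher's exact test has no difference to detect.
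4. I will plot the three intervals already scored: start of entry to distal neck closure, neck closure to valve opening, and valve opening to closure behind the embryo. That will document the agreement in timing.
5. I will state the sensitivity. Twelve animals would all succeed despite a 25% failure rate with probability 0.75^12, or roughly 3%. Frequent failure is therefore unlikely, although a rare defect could have escaped notice.
6. Provided the files agree with the sheet, I will drop all eight without scheduling further experiments.

My summary will say that these knockdowns produced no detectable change in occupancy on plates or in transit under immobilization. It will include the standard note that RNAi may leave some protein behind. The student's recommendation is sound, and I should be able to finish this week.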